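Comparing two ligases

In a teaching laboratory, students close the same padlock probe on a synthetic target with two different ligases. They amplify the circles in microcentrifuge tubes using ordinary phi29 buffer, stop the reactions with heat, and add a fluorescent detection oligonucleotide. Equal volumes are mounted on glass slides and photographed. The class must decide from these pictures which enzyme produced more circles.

Count the spots with the same settings for both ligases, subtract a blank without ligase, and compare the means per field. Ordinary buffer causes miscounting when products are grown on streptavidin-coated glass, where they spread into faint shapes with multiple peaks. That format calls for 15% PEG 4000 during amplification. These products were completed in tubes before they touched a slide, so the usual protocol stands. PEG appears to offer nothing in solution, though the evidence is slight, and one extra tube containing it would let the class check.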